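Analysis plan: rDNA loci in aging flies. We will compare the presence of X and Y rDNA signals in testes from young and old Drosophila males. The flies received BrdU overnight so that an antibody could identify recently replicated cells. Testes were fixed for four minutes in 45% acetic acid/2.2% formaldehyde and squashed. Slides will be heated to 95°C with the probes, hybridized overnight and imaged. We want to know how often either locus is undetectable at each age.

We will process the existing slides as planned. Fixation in 45% acetic acid becomes a problem in chromosome orientation FISH (CO-FISH), where probes must bind only opposite a digested, BrdU-containing strand. There, acid damage can produce signal without BrdU, so 13% acetic acid/4% formaldehyde is used instead. Our slides are heat-denatured, which deliberately exposes both strands, and BrdU only marks replication. The standard fixative is therefore suitable. We will score both loci in each complete spread, calculate the fraction lacking a signal for each male, and compare ages with males as replicates.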